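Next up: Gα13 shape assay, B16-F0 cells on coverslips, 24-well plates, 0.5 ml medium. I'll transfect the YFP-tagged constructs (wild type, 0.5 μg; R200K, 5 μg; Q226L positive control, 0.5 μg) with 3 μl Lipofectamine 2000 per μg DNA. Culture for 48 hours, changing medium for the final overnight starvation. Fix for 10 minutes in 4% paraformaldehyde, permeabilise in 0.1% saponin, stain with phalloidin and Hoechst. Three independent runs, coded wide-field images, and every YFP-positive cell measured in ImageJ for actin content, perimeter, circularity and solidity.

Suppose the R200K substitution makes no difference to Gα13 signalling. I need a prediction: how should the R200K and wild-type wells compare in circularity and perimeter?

The path to a shape measurement begins with the transfection mixture. Wild-type wells receive 0.5 μg DNA and 1.5 μl Lipofectamine, a normal dose for a 24-well plate. Because reagent scales with DNA, R200K wells receive 5 μg and 15 μl in the same 0.5 ml. That is ten times as much, and it stays on the cells until the starvation change, more than a day later.

At this dose, cationic lipid complexes are likely to cause substantial membrane damage and cell death, compounded by serum withdrawal. Injured cells retract their processes, shrink and round up, closely resembling the contraction driven by Gα13 through RhoA. The extra DNA could also raise Gα13 expression and basal signalling, although that is less certain, since sick cells may express poorly. Even matched YFP brightness would not remove the difference in lipid exposure.

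The worst affected cells will detach and be lost during the medium change, fixation and washes. This removes some extreme shapes, but selecting YFP-positive survivors favours cells that took up complexes, and injured cells that remain attached will all be measured. ImageJ then calculates circularity as 4π times area divided by perimeter squared, so losing protrusions shortens the perimeter and raises circularity whatever the cause. Q226L at the low dose shows that the assay detects contraction, but does not control for toxicity.

Even with identical signalling, R200K wells should therefore show higher circularity and a smaller perimeter than wild type, probably with fewer attached cells and more condensed nuclei. The mutant would falsely appear activating. All constructs should be transfected with the same total DNA and lipid, around 0.5 μg and 1.5 μl. If R200K expresses poorly, the wild-type plasmid can be reduced and topped up with empty vector, and cells compared at similar YFP intensity. A YFP-only well at 5 μg and 15 μl would reveal the dose artefact directly.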